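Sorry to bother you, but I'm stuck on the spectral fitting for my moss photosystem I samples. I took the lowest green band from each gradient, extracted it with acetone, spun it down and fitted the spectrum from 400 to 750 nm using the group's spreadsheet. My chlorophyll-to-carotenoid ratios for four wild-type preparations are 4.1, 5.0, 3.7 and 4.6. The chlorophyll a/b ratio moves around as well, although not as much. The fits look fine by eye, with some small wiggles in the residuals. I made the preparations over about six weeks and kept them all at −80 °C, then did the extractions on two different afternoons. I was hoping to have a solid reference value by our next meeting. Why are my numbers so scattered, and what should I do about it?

My best bet is variation in extraction and measurement, because the fitted carotenoid content is sensitive to small errors in the blue. Your values are plausible for PSI, and storage at −80 °C is unlikely to be the problem.

First check whether the ratios group by afternoon. Then extract each preparation in triplicate in one session, which will separate these causes:

- If replicates disagree, suspect extraction or haze. Work cold in dim light, spin for 10 minutes at top speed and read promptly in a capped glass or quartz cuvette. Aim for a red peak of 0.3 to 0.5, almost no absorbance at 750 nm and a colourless pellet.
- If replicates agree but residuals keep the same shape, check the fit. Match the spreadsheet's solvent (usually 80% acetone, counting your sample's water) and confirm that it includes beta-carotene. Wiggles around the red peak often mean a solvent or wavelength mismatch.
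- If preparations differ reproducibly, suspect the bands. In moss, the lowest can contain larger PSI complexes with extra antenna, or PSII supercomplexes, which would also shift chlorophyll a/b. Compare them on a gel and collect the same band centre each time. If the gels match, the bands may carry different amounts of loose carotenoid, so see whether a second gentle gradient brings the highest and lowest ratios together.

If the fits remain unstable, check two samples by HPLC. For the meeting, 4.4 ± 0.6 (SD, four preparations) is a fair provisional value.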